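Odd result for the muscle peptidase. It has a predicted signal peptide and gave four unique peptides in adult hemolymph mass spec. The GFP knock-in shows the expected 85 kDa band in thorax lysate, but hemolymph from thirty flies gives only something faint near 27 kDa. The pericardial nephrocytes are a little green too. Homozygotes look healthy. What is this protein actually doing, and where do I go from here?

My best bet is that it is secreted and the tag gets clipped off. Free GFP is 27 kDa and resists proteolysis, and nephrocytes collect proteins from hemolymph. The untagged enzyme could be circulating unseen. Alternatively, intact fusion circulates below your detection limit, or it mostly stays in muscle and leaks during bleeding.

I would go in this order:

1. Enrich with GFP nanobody beads from 100 to 200 flies' hemolymph, collected cold into protease inhibitors, alongside untagged controls. Recovering 85 kDa protein points to low abundance or clipping during handling. Finding only 27 kDa favors cleavage in vivo.
2. Revisit the mass spec. Catalytic domain peptides support a circulating enzyme, while abundant myosin suggests muscle damage. Check for a propeptide, furin site or membrane anchor near the tag.
3. Knock it down with Mef2-GAL4. Loss of nephrocyte GFP establishes muscle as the source without bleeding. Include untagged flies, since nephrocytes autofluoresce.
4. If it remains ambiguous, follow the enzyme itself by targeted mass spec or a catalytic domain antibody.

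None of this reveals its function yet, and healthy homozygotes only validate the fusion if loss of the gene has a phenotype. Test a null for viability, flight and climbing, then compare its hemolymph peptides with wild type for candidate substrates.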